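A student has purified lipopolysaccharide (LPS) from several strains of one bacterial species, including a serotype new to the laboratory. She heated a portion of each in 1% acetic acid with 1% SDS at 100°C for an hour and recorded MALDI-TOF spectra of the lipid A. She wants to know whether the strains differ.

**1. How does LPS give rise to these spectra?**

Acid cuts a bond in the inner core, freeing lipid A. Uncut LPS is barely detected, so a clean spectrum may represent a small, atypical fraction. A strain can resist conditions that suit its relatives, although how often is unknown.

**2. What should she establish first?**

She should check cleavage in every new strain, alongside one known to cleave. A silver-stained SDS-PAGE gel should carry equal amounts of treated and untreated LPS, plus untreated LPS diluted tenfold. A residual O-antigen ladder fainter than the dilution suggests roughly 90% cleavage or better, and no change is needed.

**3. What if a strong ladder remains?**

She should raise acid and SDS to 2% each, then 4% if necessary, sampling hourly for four hours at 100°C. She adopts the mildest treatment that clears the ladder, since excess acid strips phosphate, aminoarabinose and acyl chains. Finally, she confirms the spectrum using an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.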